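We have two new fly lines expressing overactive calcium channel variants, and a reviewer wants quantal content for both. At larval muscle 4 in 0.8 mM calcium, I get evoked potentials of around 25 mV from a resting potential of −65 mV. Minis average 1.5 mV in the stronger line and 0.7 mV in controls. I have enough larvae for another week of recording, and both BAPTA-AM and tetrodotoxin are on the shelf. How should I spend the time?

When release is so unlikely that 80% of stimuli fail, about 90% of the successes are single vesicles, assuming Poisson statistics. Mutant minis offer no such assurance. They probably include multiple vesicles, though the evidence is indirect, and your two reagents or calcium-free saline can remove the giants without restoring normal amplitude. Using 1.5 mV might halve your estimate.

Spend the week on calcium titrations, leaving out both reagents. Begin at 0.14 mM and work each line and the control separately toward that failure rate. The stronger line may require 0.1 mM or below. Deliver some 500 strong stimuli, keep responses with the right latency, and use the center of the lowest nonzero amplitude peak as q. It should not shift when you reduce calcium once more.

Give the reviewer V/[q(1 − V/D)], where V is your 25 mV response and D is reversal minus resting potential, about 65 mV for reversal near zero. Make sure resting potential and input resistance match across solutions. Do not simply borrow the control's 0.7 mV, because either variant could have truly larger quanta.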